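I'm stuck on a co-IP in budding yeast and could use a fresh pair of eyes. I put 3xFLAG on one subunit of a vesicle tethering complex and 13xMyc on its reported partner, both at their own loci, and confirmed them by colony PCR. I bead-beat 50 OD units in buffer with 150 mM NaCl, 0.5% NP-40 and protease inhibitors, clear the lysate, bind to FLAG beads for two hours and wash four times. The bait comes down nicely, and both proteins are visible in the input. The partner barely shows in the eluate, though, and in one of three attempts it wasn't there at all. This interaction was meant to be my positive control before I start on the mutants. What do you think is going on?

Most likely the complex is falling apart during binding and washing, since a faint, variable signal is typical of a real but labile interaction. In order, I'd consider these causes:

1. The conditions are too harsh or dilute. Use 100 to 200 OD units in about 1 ml of 50 mM HEPES pH 7.4, 150 mM potassium acetate, 2 mM magnesium acetate, 10% glycerol and 0.1% NP-40, with inhibitors. Bind for 45 minutes at 4°C and do three quick washes.
2. Lysis is damaging the complex. Beat in 30 second bursts with a minute or two on ice between, use fresh PMSF, and add detergent afterwards to avoid foam. If the Myc blot shows breakdown products, use a pep4 deletion strain.
3. The assembled complex is being pelleted with membranes. If much of the partner is in the pellet, solubilise for 20 to 30 minutes before clearing, and try 1% CHAPS or digitonin.
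4. A tag is interfering, with the bulky 13xMyc the main suspect. Colony PCR doesn't establish function, so check the double-tagged strain for growth at 37°C and the relevant trafficking phenotype. Move or shrink the tag if it's impaired.

To tell these apart, split one detergent-free lysate between your current conditions and the gentler ones, and blot the pellet, input, unbound fraction, first wash and eluate for both tags. Partner in the wash beyond that seen with a Myc-only control strain suggests dissociation. If the bait is cleared but the partner stays unbound, the complex either broke early or contains little of the partner. Load 1% of the input against a third or more of the eluate, and elute with 150 µg/ml 3xFLAG peptide to keep antibody chains off the blot.

If it stays weak, try grinding in liquid nitrogen, or crosslink the HEPES lysate with 1 mM DSP for 30 minutes on ice and quench with Tris. Crosslinking can mask modest mutant defects, so a subunit that directly contacts your bait may make a better positive control.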